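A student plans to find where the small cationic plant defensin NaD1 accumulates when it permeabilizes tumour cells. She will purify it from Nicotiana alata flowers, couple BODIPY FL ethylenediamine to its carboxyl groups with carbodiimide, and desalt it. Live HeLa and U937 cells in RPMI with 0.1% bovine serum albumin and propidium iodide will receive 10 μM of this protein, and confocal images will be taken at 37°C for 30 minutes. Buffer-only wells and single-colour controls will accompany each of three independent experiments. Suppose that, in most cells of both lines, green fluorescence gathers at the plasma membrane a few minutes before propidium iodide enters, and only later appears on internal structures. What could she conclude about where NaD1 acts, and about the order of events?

My first question is whether the labelled protein still behaves like NaD1. On a protein of about 5 kDa, BODIPY adds appreciable hydrophobicity, and each amidated carboxyl removes a negative charge, so membrane affinity could shift. However, this chemistry leaves the lysines and arginines that bind anionic lipids largely intact, and the disulfide-braced fold is robust. The preparation also permeabilizes both lines within the imaging period. To mislead her about location, the dye would have to redirect the protein, or the fluorescent molecules would have to be inactive bystanders to an unlabelled fraction. Neither seems likely when fluorescence gathers at the very barrier that then fails. A modest change in potency is more plausible, and that would alter the timing without reversing the order. Comparing propidium iodide uptake with labelled and unlabelled NaD1 would measure any such shift.

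I also wonder whether residual free dye could explain the images. Desalting should remove most of it, and a small lipophilic amine would tend to stain internal compartments of intact cells early. Internal fluorescence that waits for permeabilization argues against that.

Finally, I should allow for detection lag, since propidium iodide must enter and bind nucleic acid before it brightens. That is usually quick once a membrane is substantially breached, so it is unlikely to explain a lead of several minutes, although tiny earlier leaks or a trace of internalized protein could go unseen.

I think she can conclude that NaD1 accumulates first at the plasma membrane, that the membrane then becomes permeable, and that bulk labelling of internal structures follows, most likely because protein enters the damaged cell. This supports the plasma membrane as the initial site of action in both lines at 10 μM. The images do not identify the binding partner or leaflet, or show that the later internal binding contributes to killing.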